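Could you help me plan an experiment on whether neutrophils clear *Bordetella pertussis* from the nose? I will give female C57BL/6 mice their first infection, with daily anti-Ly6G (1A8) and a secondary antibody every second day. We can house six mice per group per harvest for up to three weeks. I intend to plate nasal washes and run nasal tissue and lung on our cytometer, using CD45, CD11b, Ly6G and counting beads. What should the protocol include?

Nasal neutrophils in this model include Siglec-F+ and Siglec-F− cells, and your regimen reduces the first group more consistently than the second. The reason is unsettled. A falling total can therefore conceal surviving cells, and you might dismiss their role in clearance while they are still there. Results differ between labs, so use this experiment to check the pattern in your mice.

1. Decide now what percentage depletion you will require for each subset.
2. Harvest on infection days 7, 14 and 21. Each time, include infected controls given isotype plus the same secondary antibody.
3. Ten minutes before euthanasia, inject 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously to mark circulating cells. This matters most in lung, where only about half of Siglec-F− neutrophils are tissue-resident.
4. Add Siglec-F to your surface stain, outside any dump channel. This is the key addition.
5. Fix, permeabilise and stain Ly6G intracellularly, since injected antibody masks the surface epitope. This procedure is workable, though not proven better than alternatives.
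6. Gate CD11b+ Ly6G+ cells lacking the intravenous label, and divide them by Siglec-F.
7. Report percentages and absolute counts for every subset, tissue and day. Calculate each subset's percentage depletion as 100 × (1 − mean treated count / mean time-matched control count), with a confidence interval.

Compare the intervals with your thresholds at every harvest. An interval spanning its threshold is inconclusive. If one subset falls short, you can neither exclude its role nor credit the other alone. If both fall short, troubleshoot before interpreting the plates. These counts tell you whether depletion was adequate, but they neither explain nor improve it.

Describe the mice as depleted of both nasal subsets only when both intervals lie above their thresholds throughout.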